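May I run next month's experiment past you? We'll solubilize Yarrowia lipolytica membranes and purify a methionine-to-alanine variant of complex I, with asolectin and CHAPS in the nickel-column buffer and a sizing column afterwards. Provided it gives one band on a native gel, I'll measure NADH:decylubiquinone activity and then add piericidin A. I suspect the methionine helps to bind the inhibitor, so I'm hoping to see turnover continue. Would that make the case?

Yarrowia enzyme purified with asolectin and CHAPS is exactly the material in which the alternative dehydrogenase NDH2 can tag along, even behind a single native band. Its NADH oxidation largely escapes piericidin, so an inactive variant could give the very result you hope for. Replace NADH with 200 µM deamino-NADH, which complex I oxidizes and NDH2 uses poorly. That removes most of the spurious turnover. Measure variant and wild type with and without 1 µM piericidin A, and pursue your binding idea only if the inhibited variant clearly outruns inhibited wild type.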